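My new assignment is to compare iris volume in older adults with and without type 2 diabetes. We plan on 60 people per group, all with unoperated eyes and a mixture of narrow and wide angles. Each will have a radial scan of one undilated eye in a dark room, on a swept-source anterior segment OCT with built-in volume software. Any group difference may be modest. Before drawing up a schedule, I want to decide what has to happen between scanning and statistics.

The main job is to make sure the outlines contain the whole iris, so I will first look up the instrument and software version. The CASIA SS-1000 with V.7J.8 misses the root on almost every slice and the pupil margin on roughly half or more, even in clear scans. Its iris volumes average about 3 µL, or 7-10%, under expert tracing, with both narrow and wide angles. Chamber volume is only about 1% high, so a sensible chamber reading would tell me little.

The shortfall varies widely between eyes, which could blur a modest group difference. Adding 3 µL to everyone would leave that variation untouched. Dim borders behind pigment might be responsible, or the program might define the edge differently from a person, and readers may themselves draw a little wide.

If we have that system, I will schedule this for every eye:

1. Open each radial slice in the editor.
2. Extend the iris outward to its junction with the ciliary body and inward to the pupil margin.
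3. Move the angle recess to the apex wherever it has landed on the ciliary body.
4. Fix any wandering posterior iris or anterior lens surface.
5. Ask a second reader to review the slices, if we choose that form of quality control.
6. Recompute iris and chamber volumes.

If we have another system, I will watch for the same fault by looking over the root and pupil margin throughout. Two of us will independently apply those edits to about 10 eyes, including narrow and wide angles, and I will compare the change in iris volume with the difference between us.

A negligible change will let me keep the automatic readings. If we disagree by as much as we correct, I will report iris volume as uncertain. If the change matters for the diabetes comparison and clearly exceeds our disagreement, I will have all 120 eyes corrected before testing anything.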